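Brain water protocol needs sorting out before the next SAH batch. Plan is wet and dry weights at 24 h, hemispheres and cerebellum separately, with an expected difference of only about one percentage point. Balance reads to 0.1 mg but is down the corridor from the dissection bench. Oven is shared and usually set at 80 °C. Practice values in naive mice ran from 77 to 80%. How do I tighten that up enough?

Evaporation before weighing is my main suspect, since losing 1 mg from a 20 mg sample shifts the result about one point. I'll use labeled, predried, preweighed glass vials with tight caps.

I'll skip perfusion, dissect on a cold plate in a humid box, remove surface clot consistently and cap each piece immediately, on a fixed timetable. Vials must reach room temperature before weighing.

Incomplete drying comes next. 80 °C is fine for 72 h uncapped, confirmed by an unchanged weight a day later. I'll cool them in a desiccator, weigh capped and run empty vials as blanks.

First I'll test six naive mice, aiming for a hemisphere SD around 0.3 points. If it stays above 0.5, I'll borrow a 0.01 mg balance and recalculate group sizes.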